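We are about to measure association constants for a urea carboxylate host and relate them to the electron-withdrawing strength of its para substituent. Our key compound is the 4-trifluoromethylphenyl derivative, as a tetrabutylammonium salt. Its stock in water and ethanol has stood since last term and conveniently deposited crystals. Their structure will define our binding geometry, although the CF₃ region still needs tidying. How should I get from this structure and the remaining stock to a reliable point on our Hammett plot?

Normally you would split the CF₃ over two positions, titrate the stock and use the tabulated substituent constant, but all three moves assume that the label is still correct. In a basic salt left for weeks in wet ethanol, CF₃ para to NH can turn into COOH. A restrained model may hide this, leaving you measuring a host with different electronics and an extra binding group. There is little evidence on how general the reaction is, so test for it as follows.

1. Before any titration, set aside stock, crystals and original powder. Run each by high-resolution negative electrospray, washing the crystals first. Look for the parent and a species lighter by 23.998 Da. The stock result tells you whether the solution is usable, while the crystal result bears on your geometry.

2. Record fluorine NMR if you can. Conversion removes the aryl CF₃ resonance around −60 ppm.

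3. Strip the terminal atoms from the substituent and refine again. A planar carbon with two difference peaks separated by about 123° signals carboxyl. Intact CF₃ shows a ring, or three peaks about 1.33 Å out and 106° apart. Ignore the aryl–carbon distance, which fits either.

4. Refine any carboxyl oxygens freely. Expect roughly 1.21 and 1.31 Å if protonated, and 1.25 Å twice if not. Use the map and O···O separations of 2.5–2.7 Å to assign the proton, then update the cation count and formula.

5. Split and restrain CF₃ only with evidence for fluorine. Model both compounds together only if both occur in the crystals. Require featureless residual density, reasonable ellipsoids, charge balance and agreement with the mass.

If conversion has occurred, report that structure separately and keep the stock out of your CF₃ measurements. Titrate fresh solutions of verified powder, try rapid crystallisation from dry solvent, and check the other stored hosts too.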